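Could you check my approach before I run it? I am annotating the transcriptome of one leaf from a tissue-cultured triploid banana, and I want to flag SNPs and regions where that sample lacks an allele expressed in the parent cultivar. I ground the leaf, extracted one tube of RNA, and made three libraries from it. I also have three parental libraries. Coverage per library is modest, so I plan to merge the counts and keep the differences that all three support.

Your plan is suitable. Merging or demanding agreement can hide deletions when replicates come from different plantlets or organs, which may hold different cell lineages. Your libraries all came from one tube of RNA, so they represent exactly the same cells. Differences among them are technical, and merging simply improves your estimate for that leaf.

Run the usual checks on library identity, mapping rate and duplication. Select sites that are heterozygous in all the parental libraries, starting with depth above 10 and more than five reads for each allele. Sum the counts from your three leaf libraries and compare the resulting fractions with the parent's. Keep differences supported by all three, treating a library with too few reads at a site as uninformative. A loss in one library that the other two contradict can be dropped as noise.

Plot the merged fractions along the chromosomes and flag runs of affected genes. Describe these as alleles missing or reduced in this leaf's RNA, which is what your annotation needs. Calling them deletions would require DNA evidence.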